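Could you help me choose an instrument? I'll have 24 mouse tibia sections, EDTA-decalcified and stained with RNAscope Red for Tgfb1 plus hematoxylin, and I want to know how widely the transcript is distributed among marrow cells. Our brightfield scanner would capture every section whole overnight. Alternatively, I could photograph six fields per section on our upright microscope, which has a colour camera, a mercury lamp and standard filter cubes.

Before weighing coverage, consider that you'll be looking for small marks among densely packed dark objects. In such a scene, only the boldest marks reliably stand out. Sampling more of it repeats the same omissions and gives you a more precise wrong answer.

In your tibias, hematoxylin-stained nuclei occupy most of each small cell and obscure its dots, while megakaryocytes remain obvious. The scanner would therefore make Tgfb1 look far more confined than it is, however many cells you scored.

Use the upright microscope. The red precipitate happens to fluoresce, so signal hidden in brightfield can be seen on the very same slides. Take a brightfield picture of each field for morphology, then a TRITC/Cy3 picture for counting. Expose long enough to reveal weak dots, adding a shorter exposure if megakaryocytes saturate, and use identical settings on a matched dapB section to set your threshold. Bone and red cells autofluoresce, so distrust anything diffuse or also visible in green. Record no cell as negative until you've examined its fluorescence image.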